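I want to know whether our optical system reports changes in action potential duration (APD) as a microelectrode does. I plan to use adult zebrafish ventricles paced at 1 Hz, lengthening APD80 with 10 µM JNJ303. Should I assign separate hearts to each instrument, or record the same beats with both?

A one-drug difference usually calls for caution, because actions on neighbouring processes get attributed to the named target. Bafilomycin, for instance, blocks lysosomal digestion but probably also stalls Golgi exit, disguising where proteins normally go.

Your drug's roughly 16% prolongation is probably off-target, since its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. Anyone claiming IKs would need to show a longer APD80 − APD25 and a greater effect after IKr block, and JNJ303 detectably gives neither.

However, you aren't attributing the change to a current. Whatever lengthens the action potential, both instruments should report it. Keep JNJ303 and record simultaneously from the same region, which removes variation between hearts. Average about ten beats before and after treatment, and compare the two instruments' changes heart by heart.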